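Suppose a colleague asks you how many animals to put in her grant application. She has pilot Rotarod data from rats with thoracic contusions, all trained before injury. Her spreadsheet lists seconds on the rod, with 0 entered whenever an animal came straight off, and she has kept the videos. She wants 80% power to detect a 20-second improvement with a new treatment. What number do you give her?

First, find out which rats were trying. Write down a criterion, such as grasping with the forepaws and struggling to stay on, and have two blinded raters apply it to the videos. That criterion is sensible but unvalidated. Failed attempts keep their zeros, while refusals become blanks.

Why bother? Between a third and a half of trained rats may refuse. If a fraction p refuses regardless of ability, and real latencies have mean m and standard deviation s, zero scoring gives variance (1 − p)s² + p(1 − p)m². It also multiplies the treatment difference by 1 − p. With a hypothetical 100 ± 30 seconds and 40% refusal, you would need roughly ten times as many rats as with full participation.

So estimate s from each rat's average over attempted trials. For two-sided 5% significance, take about 16s²/20² rats per group, and divide by 1 − p to allow for refusers.

Her application should fix the same coding in advance and promise refusal counts by group. Because refusal may reflect impairment, it should also specify a second analysis with refusals as zeros. If pilot participation was poor, she should base the study on open-field scores.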